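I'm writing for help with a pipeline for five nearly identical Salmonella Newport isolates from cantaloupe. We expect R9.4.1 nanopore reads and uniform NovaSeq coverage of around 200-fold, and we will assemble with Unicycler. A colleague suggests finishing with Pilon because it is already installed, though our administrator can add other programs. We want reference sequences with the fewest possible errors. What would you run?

Ask your administrator for medaka and NextPolish, and use them as a pair.

First, give each Unicycler assembly one round of medaka, which edits the sequence using nanopore reads. Select the model corresponding to your basecaller. This takes minutes.

Second, treat that output strictly as a working file. In closely related Newport genomes sequenced this way, medaka turns tens of errors into a couple of thousand.

Third, run four rounds of NextPolish with the NovaSeq reads, feeding each output into the next round. Expect a handful of remaining errors, compared with a few dozen from NextPolish alone. Neither figure covers regions that cannot be scored reliably, which are mostly repeats. If POLCA is easier to install, four rounds of it do about as well.

Do not simply put medaka ahead of your colleague's Pilon step. Pilon does not fully undo the damage, and you would end with tens more errors than from Pilon alone. Should the installation request be refused, use Pilon without medaka. Otherwise, put all five through medaka and then NextPolish.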